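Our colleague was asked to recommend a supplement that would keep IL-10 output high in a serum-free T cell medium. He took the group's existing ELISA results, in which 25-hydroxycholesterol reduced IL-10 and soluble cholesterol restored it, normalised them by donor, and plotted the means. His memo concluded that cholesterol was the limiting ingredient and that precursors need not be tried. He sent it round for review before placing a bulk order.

The recommendation depends on synthesis having stayed repressed in the rescued cultures, and the ELISA cannot show that. Soluble cholesterol can reverse the oxysterol's repression of SREBP-2 targets. It may thus have cancelled an inhibitor that the new medium will never contain.

Before ordering, he should run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 on donor-matched cultures given vehicle, each sterol separately and, above all, both together. He should compute 2^(−ΔCt), with ΔCt as target minus reference Ct, and divide by each donor's vehicle result.

Continued repression alongside restored IL-10 would favour his reading. Restored transcripts would leave supply, renewed synthesis and oxysterol neutralisation unresolved, with no grounds for dismissing precursors. An atorvastatin titration around 5 µM, with and without 250 µM mevalonate, would then test the need for pathway activity separately.

Lipid supply may still matter in serum-free culture. He should measure cellular cholesterol and try the supplement in the actual medium without oxysterol, using the formulation he intends to buy.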